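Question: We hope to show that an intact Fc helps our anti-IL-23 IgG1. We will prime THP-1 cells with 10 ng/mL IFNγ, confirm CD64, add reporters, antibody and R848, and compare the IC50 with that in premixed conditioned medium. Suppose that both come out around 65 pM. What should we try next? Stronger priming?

Best answer: Your comparison changes two things together. It gives the antibody somewhere to attach, and it replaces a prebound target with one that neighbouring cells keep supplying. The second change probably makes blocking harder, and a benefit set against an equal handicap looks like no effect.

Here the likely benefit is capture on CD64, and the handicap is hours of fresh IL-23 beside the reporters. Equal IC50s could persuade you that the Fc does nothing, or send you adjusting priming that already works.

An unchanged IC50 is what wild-type IgG1 normally gives in this system. Its advantage shows against an Fc-silenced version, whose IC50 rises about tenfold. So keep your priming, make the LALA counterpart, and test both in both formats, using twelve threefold dilutions from 100 nM. They should agree in conditioned medium, while LALA alone should move to roughly 300 to 1,300 pM in co-culture. CD64's role is still inferred, so add a CD64-blocked condition, which should raise the wild-type IC50 toward LALA's if that receptor is responsible.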